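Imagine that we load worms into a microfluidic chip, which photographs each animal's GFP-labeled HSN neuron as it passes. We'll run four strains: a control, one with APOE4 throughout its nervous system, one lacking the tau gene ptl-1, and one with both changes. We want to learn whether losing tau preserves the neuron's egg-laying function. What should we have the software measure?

Have it flag kinks and hooks between soma and vulva in sterilized, side-lying day 3 adults. They look developmental, but accumulate during adulthood and track internal hatching, including its partial rescue. Skip soma size and brightness, which the deletion itself changes. Count blebbing, beading and loss separately, confirming loss without GFP.

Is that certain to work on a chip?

No. Confinement might alter axon shape, so compare with blind scoring on slides. Then count internal hatching in fertile worms, and adopt the automated score only if it ranks all four strains the same way.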